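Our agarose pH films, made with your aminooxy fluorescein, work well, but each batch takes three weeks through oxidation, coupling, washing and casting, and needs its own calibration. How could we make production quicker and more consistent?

The biggest gain would come from labeling one large lot and casting from it for months. Keep the chemistry that works, make perhaps ten times your usual amount, and melt the washed material together once so it's uniform. Refrigerate single-use portions in the dark, or precipitate with ethanol and dry for longer storage. New films then take a day or two. If you have brightness to spare, blend with plain agarose at a fixed ratio.

Try oxidizing and coupling the agarose as suspended powder. Coupling near pH 4.5 overnight is a good starting point, with 10 to 100 mM aniline (toxic) as a catalyst if needed.

Washing is probably your slowest step, and even weeks in water can leave free dye that may shift calibration. Instead, rinse on a sintered funnel with water then acetone, dissolve in DMSO (20 mL per 150 mg dry agarose), precipitate with acetone and soak in acetone overnight. Rinse with water then acetone, and air-dry for two days in the dark. Clean washes can miss retained dye, so bleach a spot in a recast gel on a confocal and check for no recovery over ten minutes. Compare a small lot with your current films before scaling up.

For consistency, cast between glass plates with fixed spacers, replace evaporated water by weight, and measure a ratio, which largely cancels thickness and dye loading. Use 490 and 440 nm excitation if available, or add red reference beads to the master lot.

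Run one full calibration per lot at your working temperature and ionic strength, then check each casting with two buffers. Soak new films overnight first, since remelting frees a few labeled chains that can cause drift.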